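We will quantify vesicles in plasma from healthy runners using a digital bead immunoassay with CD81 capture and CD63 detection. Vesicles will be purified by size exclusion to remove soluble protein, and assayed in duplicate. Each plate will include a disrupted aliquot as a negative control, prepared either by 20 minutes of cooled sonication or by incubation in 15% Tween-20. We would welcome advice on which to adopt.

Many reviewers would ask about interference from free plasma protein, but your purification addresses that. I would look harder at the assumption that a ruined specimen is a silent one. Detection often rests on some minor component that comes through intact. Tuberculosis bacteria stained with a viability dye, for instance, still read as live after formaldehyde has killed them.

That is only an analogy, but it directs attention to what your assay requires, which is two proteins on one object. A vesicle can be thoroughly lysed while its pieces still satisfy that condition. Such a control would stay positive, and readers would wrongly doubt that you were measuring vesicles.

Adopt sonication. Although 15% Tween-20 is reported to lyse vesicles, it can push this signal to almost three times the untreated value, probably because one vesicle becomes several fragments with both markers. About 20 minutes of sonication alone takes it close to background, presumably because few pieces then hold both.

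The supporting evidence is narrow and instruments vary, so write a pilot into the proposal. Split one preparation without detergent, sonicate for 0, 5, 10, 20 and 30 minutes with cooling, and assay equal inputs. Specify the shortest treatment that reaches a plateau near the blank.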